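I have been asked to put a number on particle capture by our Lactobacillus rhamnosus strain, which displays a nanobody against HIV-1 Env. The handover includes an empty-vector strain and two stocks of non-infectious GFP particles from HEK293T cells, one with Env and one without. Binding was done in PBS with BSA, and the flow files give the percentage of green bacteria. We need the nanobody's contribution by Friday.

Simply subtracting the Env-deleted signal could understate capture. Those particles can be stickier than Env-bearing ones, probably because producer-cell glycoproteins bind bacterial lectins, which BSA cannot block. I'll repeat the binding with 50 mM methyl-α-D-mannopyranoside in PBS with 2% BSA, expecting roughly four- to sixfold less Env-deleted binding. The evidence is narrow, so I'll test both p24-matched stocks on both strains, with and without sugar, checking that Env-bearing binding to display cells holds steady. I'll report all four values with sugar and calculate capture as display minus empty vector, using Env-bearing particles.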